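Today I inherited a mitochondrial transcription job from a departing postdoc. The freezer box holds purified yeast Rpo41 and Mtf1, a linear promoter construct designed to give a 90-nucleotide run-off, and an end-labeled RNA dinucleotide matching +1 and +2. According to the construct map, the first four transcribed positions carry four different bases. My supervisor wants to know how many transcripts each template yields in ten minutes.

Is there any reason not to use the dinucleotide? I know it causes trouble at the human light-strand promoter, where the transcript opens with three identical bases. There it can pair in more than one register, and it slips or picks up the +4 nucleotide early to form a dead end. For that promoter I would use the 5′-phosphorylated +1 to +3 trimer.

My construct starts with four different bases. The dinucleotide has only one matching register at the start site, with no repeat to slide along. That cause of trouble is absent, so I'll use the primer in the box and run the ordinary assay.

1. I'll run the primer alone on a gel to make sure that it is intact and still gives enough signal after storage.
2. I'll combine template, Rpo41, Mtf1 and primer in our usual transcription buffer, add all four unlabeled NTPs, and confirm the 90-nucleotide product against markers. A reaction without template will show the background.
3. I'll increase the primer until yield levels off, keeping it well in excess over product and recording its total concentration, labeled plus unlabeled.
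4. I'll take samples on either side of ten minutes to see whether accumulation is still linear, quenching each in formamide and EDTA.
5. I'll separate the samples by denaturing PAGE, stopping while unextended primer is still on the gel, and image them without saturating the detector.
6. After subtracting background, I'll multiply total primer concentration by run-off counts divided by total lane counts. Dividing that by template concentration gives transcripts per template.
7. I'll repeat the measurement with independently assembled reactions and report the ten-minute mean and spread.

My report will note that the number covers primed RNA only, since chains started directly from NTPs carry no label. I don't need to order a different primer.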